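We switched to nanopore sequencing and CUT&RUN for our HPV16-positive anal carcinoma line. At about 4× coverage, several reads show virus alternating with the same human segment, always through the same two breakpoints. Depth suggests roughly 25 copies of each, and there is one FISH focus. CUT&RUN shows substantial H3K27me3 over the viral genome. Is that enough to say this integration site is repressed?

No, because you have not shown which copies carry the mark. Your reads establish that an alternating array exists. A second, purely viral array would offer just two host junctions, and 4× coverage can miss both even with long reads. Neither a lone focus nor similar depths excludes it. If it were silent, it could supply the H3K27me3 while your mapped site stayed active.

Look for reads containing consecutive viral genomes, but do not trust their absence. Using the same passage, run a Southern blot with a viral probe and a single-cutting enzyme. Your site holds approximately 25 × the fraction of signal in the expected junction bands. A 7.9 kb band points to head-to-tail copies, once a noncutter lane has excluded episomes. Back this up with viral and flanking probes on combed DNA, classifying about a hundred virus-positive fibers, including any without flank.

For chromatin at the site itself, use CUT&RUN fragments that cross the junctions or lie in adjacent host DNA. Fragments wholly inside the virus pool all arrays, whichever instrument reads them.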